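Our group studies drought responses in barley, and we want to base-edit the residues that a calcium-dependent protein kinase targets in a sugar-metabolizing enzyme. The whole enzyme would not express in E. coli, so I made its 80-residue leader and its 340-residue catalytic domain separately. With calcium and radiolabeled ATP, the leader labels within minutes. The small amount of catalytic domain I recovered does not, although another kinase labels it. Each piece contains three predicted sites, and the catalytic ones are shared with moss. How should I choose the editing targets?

Test shorter, nested pieces of the catalytic domain before choosing any targets. A poorly expressed domain may be misfolded and can stay blank even when part of it is an excellent substrate. Labeling by your other kinase does not settle this, since it may use different, exposed residues.

Design about 200 residues around each cluster of predicted sites, plus about 120 residues nested inside. Place the ends in predicted loops and retain flanking sequence. These pieces need no enzyme activity. Note their solubility and assay them with calcium, including inactive-kinase, tag-only and no-substrate reactions. Compare background-corrected counts per mole.

One reproducible, kinase-dependent positive keeps the region in play. Shorten or shift negative pieces, and shelve the region only if short, soluble ones also fail. There is too little evidence to predict which outcome you will get.

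If the domain labels, give its conserved sites full priority alongside those in the leader. Before editing, confirm them by alanine substitution and look for the phosphopeptides in barley tissue, because trimming can expose residues the kinase never normally sees.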